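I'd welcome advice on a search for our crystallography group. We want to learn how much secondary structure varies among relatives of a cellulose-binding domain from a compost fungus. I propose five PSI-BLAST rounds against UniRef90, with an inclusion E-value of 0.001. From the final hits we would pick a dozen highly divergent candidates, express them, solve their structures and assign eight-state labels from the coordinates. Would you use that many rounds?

Your labels will come from crystal coordinates, which means that the search serves only to find distant candidates. That is a good reason to keep iterating.

The case for stopping early concerns search profiles, the position-by-position amino acid scores, when they become training features. The SecNet secondary structure network gains nearly two percentage points of eight-state accuracy from stacking rounds 1 and 2 in place of round 3. It also does about half a point better without a sigmoid on the scores. Since outcomes depend on the lab, model builders should try those inputs against the customary ones on their own validation data.

You are building no such model. A remote relative with a different arrangement of helices and strands is just what you hope to find, and each updated profile gives the search another chance to reach one.

Keep your threshold of 0.001 and run all five rounds, finishing sooner only if the search converges. Then choose your dozen candidates from the final hits and move on to expression.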